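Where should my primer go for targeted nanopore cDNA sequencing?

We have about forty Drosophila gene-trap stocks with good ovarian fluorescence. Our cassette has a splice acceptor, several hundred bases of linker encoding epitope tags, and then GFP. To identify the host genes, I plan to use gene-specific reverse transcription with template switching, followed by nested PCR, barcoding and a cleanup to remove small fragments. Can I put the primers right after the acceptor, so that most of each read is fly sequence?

Put them inside GFP. Your ovaries tell you that GFP is translated, but they do not tell you that the linker is in the message. A long linker may contain a cryptic acceptor close to the reporter. If host exons splice there, your proposed primer sites leave with the intron. You would get empty libraries from bright stocks, or amplify a rare, correctly spliced isoform and conclude that all is well. Long reads cannot rescue molecules that were never primed.

Here is how I would set it up.

1. Design three antisense primers, counting from GFP's first codon. Try 200–300 for reverse transcription, 120–180 for the first PCR and 50–100 for the nested PCR. Avoid sequence shared with other fluorescent markers in the stocks.
2. Make the cleanup gentle. Skipping the linker shortens the amplicon, so the small fragments may be your answer.
3. Barcode stocks separately, and search both read orientations for the start of GFP, allowing for nanopore errors. Require the adjoining sequence to match GFP as well.
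4. Build a consensus for each isoform and walk upstream from GFP until agreement with the vector stops. Take that as the junction, wherever the map puts it.
5. Clip off all vector bases and align the rest to the fly genome. A distant hit may be an unannotated untranslated exon.
6. Look for an AG immediately before the junction in the vector, and a splice donor at the end of the host match. Then use genomic flanking PCR to verify a downstream insertion facing the right way.
7. See whether independent stocks use the same acceptor, and how much linker each retains.

Your cassette may splice exactly as drawn. The direct evidence for bypass is limited and concerns an IRES design, so applying it to your linker is an inference. GFP primers work in either case, and you can move upstream once your reads show that the linker is retained.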